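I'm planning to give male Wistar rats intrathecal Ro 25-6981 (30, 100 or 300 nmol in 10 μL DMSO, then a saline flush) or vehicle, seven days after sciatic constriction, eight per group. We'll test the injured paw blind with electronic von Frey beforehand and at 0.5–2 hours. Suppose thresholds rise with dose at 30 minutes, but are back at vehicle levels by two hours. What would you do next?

I'll follow the dose first. The top solution is 30 mM, and some could precipitate on meeting saline or cerebrospinal fluid. That would blunt the upper doses, but a graded response suggests delivery is adequate. Dissolved drug enters the cord, then leaves through blood and spinal fluid, so fading by two hours is plausible. DMSO can affect nerves, but every group gets the same amount, so it cannot explain the dose dependence.

Next I follow the signal, which must pass from paw to dorsal horn to motor neurons before it becomes a threshold. Drug reaching the ventral horn or brain could hinder withdrawal with the same time course. That would require appreciable weakness or sedation. GluN2B-selective blockade generally spares movement better than broad NMDA blockade, so I think reduced hypersensitivity is likelier, although I'm least sure at 300 nmol.

I would provisionally read this as a brief, dose-dependent antiallodynic effect. Next I would run an accelerating rotarod in trained rats, with the same doses and vehicle, before injection and at 30 minutes, also checking hindlimb placing and alertness. If performance holds, I would use the lowest clearly effective dose and the 30-minute point for mechanistic work, excluding any dose that impairs movement.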